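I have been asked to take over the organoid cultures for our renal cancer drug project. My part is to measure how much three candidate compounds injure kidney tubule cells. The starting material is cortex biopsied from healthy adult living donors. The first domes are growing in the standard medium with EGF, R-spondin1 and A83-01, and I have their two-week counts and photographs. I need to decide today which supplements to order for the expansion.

My first question is which cells I want this medium to favour. If I were deriving adult renal carcinoma lines, I would keep EGF and leave out R-spondin1 and A83-01. The cancer generally manages without those two, while they help stray normal epithelium take over.

These biopsies come from healthy donors, though. Normal epithelium is exactly what the toxicity assay needs, and there is no tumour population for it to displace. Both supplements are doing useful work, so I will order the standard recipe unchanged.

I will expand each donor separately, add 10 µM Y-27632 after dissociation, and freeze some early vials. The existing counts and photographs give me a baseline for spotting a decline in growth. Before dosing, I will confirm tubular markers as we normally do. Then I will seed equal amounts at similar passage numbers, run a dilution series of each compound, and express viability relative to that donor's vehicle wells. The order can go in this afternoon.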